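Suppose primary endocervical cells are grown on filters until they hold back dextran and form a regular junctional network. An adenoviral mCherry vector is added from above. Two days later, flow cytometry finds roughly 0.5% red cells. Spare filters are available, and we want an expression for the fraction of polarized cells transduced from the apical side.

Dissociation pools the sheet with any unpolarized cells resting on it, which barrier tests cannot detect. Let f be the overlying fraction, u its positive rate and p the rate within the sheet. The measured rate is

m = (1 − f)p + fu.

Overlying cells meet the vector first and may display normally basolateral receptors, so u can far exceed p. Hypothetically, f = 0.02 and u = 0.25 give 0.5% with p = 0. Scoring only the topmost cells raises f and worsens the error.

Since m cannot determine p, we need each cell's position. Stain nuclei, ZO-1 and cell outlines on intact filters, then examine orthogonal confocal sections. Cells sharing the junctional belt are integrated, while those above it get their own tally. Thus

p = integrated positives / all integrated cells.

Counting k integrated positives gives relative 95% precision near 2/√k, or ±20% for 100.

Equating p with entry assumes that infected cells stay put, yet epithelia can extrude them. Test that assumption with unexposed filters, earlier fixations and apical washes. If positives start inside and later appear above, p underestimates entry.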